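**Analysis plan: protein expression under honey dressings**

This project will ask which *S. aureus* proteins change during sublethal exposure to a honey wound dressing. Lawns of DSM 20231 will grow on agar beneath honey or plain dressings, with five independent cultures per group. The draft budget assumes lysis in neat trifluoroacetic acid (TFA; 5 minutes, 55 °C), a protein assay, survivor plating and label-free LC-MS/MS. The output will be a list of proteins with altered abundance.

The pairing of TFA with agar-grown DSM 20231 requires a change to the draft. It yields approximately a third of the peptide identifications of bead-beating, leaving much less evidence from which to detect a honey response. The budgeted checks would miss this, as the lysates give no detectable colonies and largely normal protein values. All samples will therefore be bead-beaten in SDS.

1. **Harvest.** We will collect cells equivalent to 2 mL at OD600 = 1 from each lawn and wash them in PBS, processing both groups together.
2. **Lysis.** Pellets will be heated in 500 µL of 2% SDS for 10 minutes at 95 °C. They will then be beaten with 0.1 mm silica beads in three 45-second cycles at 6.5 m/s, separated by 90-second rests.
3. **Clarification.** After 5 minutes at 10,000 × g, we will keep the supernatant and confirm inactivation by plating. A BCA assay will set the digestion input.
4. **Clean-up.** We will bind 20 µg of protein to 150 µg of magnetic SP3 beads in 70% ethanol, then wash three times with 80% ethanol and once with acetonitrile. SP3 generally leaves fewer missed cleavages in such lysates than in-gel or in-solution digestion.
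5. **Reduction and alkylation.** Beads will spend one hour at 37 °C in 100 µL of 100 mM HEPES (pH 8.5), 10 mM TCEP and 50 mM chloroacetamide.
6. **Digestion.** Trypsin will be added at 1:50 for overnight incubation at 37 °C. Peptides will be acidified and desalted on C18.
7. **Measurement.** Equal peptide loads will be run in randomised order under one acquisition method. Coverage will be reported as peptides identified per sample.
8. **Statistics.** We will compare normalised log protein intensities between dressings, with the culture as the unit of replication, and report fold changes with p-values adjusted for multiple testing.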